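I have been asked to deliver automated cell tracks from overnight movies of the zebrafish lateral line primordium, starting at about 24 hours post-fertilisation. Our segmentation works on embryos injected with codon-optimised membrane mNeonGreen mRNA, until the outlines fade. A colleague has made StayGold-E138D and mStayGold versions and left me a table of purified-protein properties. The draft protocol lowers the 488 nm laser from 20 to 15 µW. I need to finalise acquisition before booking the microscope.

The tracks depend on visible outlines from frame one, so power comes first. The proposed 15 µW looks cautious against the table, but purified protein says nothing about how much folds, matures and persists in a fish. In embryos like ours, mStayGold only equals mNeonGreen, and E138D gives about half the signal. I should start at 20 and 40 µW respectively. The draft would give E138D less than half of what it needs. Borrowing mBaoJin would also mean raising the power.

Those figures come from a single confocal, so I will calibrate ours.

1. I will confirm that all constructs share their targeting tag and codon optimisation.
2. At the one-cell stage, I will co-inject about 40 pg of each with 40 pg of equally tagged mScarlet3 mRNA, so that red reports injection variability.
3. At 24 hours, I will image three fields in about 20 embryos per construct, with settings fixed.
4. I will subtract each channel's laser-off background, divide mean green by mean red, and average within embryos. I will compare constructs with Kruskal–Wallis and Dunn's tests.
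5. I will divide each candidate's mean ratio by mNeonGreen's to get B, using 1 if they are indistinguishable. Below saturation, my power is 20 µW/B.
6. I will check that this restores our usual raw intensity and outline quality.
7. I will record several hundred frames in triplicate at several powers, normalise to starting intensity, and compare fading at matched initial signal, since equal power flatters a dim protein. I will log power after the objective and scanned area, because quartering the area quadruples average irradiance.

Photostability is the reason to switch, and E138D should outlast mNeonGreen even at doubled power. The bleaching evidence is thinner, so step 7 matters. I favour mStayGold, and I will recheck brightness at the later stages the movie reaches.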